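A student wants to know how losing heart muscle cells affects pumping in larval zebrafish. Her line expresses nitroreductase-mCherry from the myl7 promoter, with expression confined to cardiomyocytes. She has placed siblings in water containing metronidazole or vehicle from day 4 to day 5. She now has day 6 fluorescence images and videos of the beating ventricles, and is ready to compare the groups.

Question 1. When does bath treatment make a cardiac ablation hard to interpret?

Answer. The difficulty arises when the driver also labels cells elsewhere, as gfap does in the central nervous system. Both populations are exposed, so either could cause the phenotype. In young larvae, injection into the caudal vein can then favor the heart and supply selectivity that the promoter lacks.

Question 2. Does this student need a different route?

Answer. She does not. Her enzyme is confined to cardiomyocytes, so there is no second expressing population to protect. The bath is appropriate, and injection would add handling without improving selectivity.

Question 3. How should she analyze the experiment?

Answer. She should subtract background from cardiac mCherry, calculate loss as 1 − treated mean / vehicle mean, and compare ventricular contraction between groups, with each larva as one observation. As usual, drug-treated siblings lacking the transgene provide a check on metronidazole toxicity. If they pump normally, she can attribute a deficit in treated transgenic larvae to cardiomyocyte ablation.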